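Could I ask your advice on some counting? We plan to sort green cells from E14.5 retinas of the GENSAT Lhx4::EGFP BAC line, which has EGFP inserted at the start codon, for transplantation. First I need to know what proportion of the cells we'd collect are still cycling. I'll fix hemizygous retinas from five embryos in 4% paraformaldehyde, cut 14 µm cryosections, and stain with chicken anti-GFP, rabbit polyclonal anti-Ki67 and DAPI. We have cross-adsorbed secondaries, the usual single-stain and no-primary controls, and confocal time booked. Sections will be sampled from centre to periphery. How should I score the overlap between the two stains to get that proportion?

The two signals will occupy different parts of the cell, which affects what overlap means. GFP will outline the soma and processes, while Ki67 is nuclear and often patchy, so you should count cells in optical slices and avoid pixel correlations or projections.

It also matters whether the rabbit antibody could see the reporter. Insertion at a start codon doesn't guarantee plain EGFP, because some native coding sequence may remain fused to it. That can make co-staining with an antibody against the native protein circular, and an independent marker is then needed. Here any such fragment would come from LHX4, and you are staining for Ki67, so the readout is already independent. Nor do you need green to mean Lhx4-positive, since the sorter collects green cells regardless.

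Take z-stacks, identify DAPI nuclei belonging to green cell bodies with the Ki67 channel hidden, and then call each positive or negative using a fixed threshold from your controls. Divide double-positive cells by all green cells scored, aiming for a few hundred per embryo across your sampled regions, and treat the five embryos as your replicates.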